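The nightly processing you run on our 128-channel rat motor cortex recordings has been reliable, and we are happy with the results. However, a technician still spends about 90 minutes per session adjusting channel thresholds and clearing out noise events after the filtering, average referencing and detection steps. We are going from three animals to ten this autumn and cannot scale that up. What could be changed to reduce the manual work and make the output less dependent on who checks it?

The biggest gain would come from my setting thresholds and rejecting noise automatically in the nightly run. I would:

1. Exclude dead or noisy channels, then reference to the median, so that bad channels can't contaminate the rest.
2. Set each threshold at about -4.5 times the channel's noise, estimated as median absolute voltage divided by 0.6745.
3. Reject events with clipping, implausible waveforms, or coincidence within 0.5 ms across over a quarter of channels.
4. Produce a report flagging only unusual channels for review, under written rules with logged overrides.

Before switching, I'd compare against about ten sessions your technician has already cleaned, checking especially that real movement-related bursts survive. Then aim for ten minutes of review per session, with one full spot check weekly.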